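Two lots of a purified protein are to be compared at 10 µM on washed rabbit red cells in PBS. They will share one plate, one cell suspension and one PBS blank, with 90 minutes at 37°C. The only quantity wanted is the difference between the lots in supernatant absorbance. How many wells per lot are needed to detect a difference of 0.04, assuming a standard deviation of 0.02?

Before counting wells, notice that the blank differs from the samples in a way that could affect the readout. A reference that generates signal of its own makes treatments look weaker. Washed cells can lyse in plain PBS while added protein protects them, so a claim about either lot's absolute activity would need an inert-protein zero.

That may well happen on this plate, but only a difference is wanted. In (lot A − blank) − (lot B − blank), the blank cancels, however high it reads.

Use the ordinary calculation. For 80% power at two-sided 5% significance, 16 × (0.02/0.04)² gives four wells, which rises to about six per lot after allowing for small samples. Keep the PBS blank, and report the absorbance difference with its confidence interval.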